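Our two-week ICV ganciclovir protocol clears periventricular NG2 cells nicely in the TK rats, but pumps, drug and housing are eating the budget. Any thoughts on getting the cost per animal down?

Try shortening the infusion first, since that cuts both drug and housing. Two days at 10 mg/ml and 1 µl/h can clear nearly all NG2 cells near the ventricle, probably because survivors divide to replace lost neighbours and become vulnerable. If drug is the bigger cost, try 0.5 mg/ml for seven days. Speed varies between labs, so compare a few rats with your existing day 14 sections, and switch if depletion matches and your readout doesn't need the extra time.

Price generic injectable ganciclovir through a hospital or veterinary pharmacy, as it is often much cheaper than research grade, and fill pumps in batches to use each vial fully.

Pumps can't be reused and shorter ones cost about the same, so ask for bulk pricing. I wouldn't switch to systemic dosing, which gives less brain exposure and more toxicity.

Finally, genotype before weaning, use wild-type littermates as controls, pair-house once wounds heal if permitted, and take several readouts from each brain.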